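## Bare nylon leaves little flow to rescue

When a bare nylon filament is withdrawn after blocking a mouse's middle cerebral artery for 60 minutes, cortical blood flow recovers unaided to roughly 85% of baseline. Untreated controls therefore leave little room for improvement, and an effective antithrombotic drug may appear to do nothing for reflow. A collagen-coated filament lowers recovery to about a third of baseline.

## Coat the filament with collagen

To leave a flow deficit after withdrawal, heat-blunt a 6-0 nylon filament, dip it repeatedly in 1 mg/ml Chronolog collagen suspension, and air-dry it. Aim for about 5 µg of collagen per filament by weight. Plan animal care for a more severe stroke, because coating roughly doubles infarct volume.

Confirm by laser Doppler that occlusion lowers flow below 20% of baseline. Withdraw the filament after 60 minutes and record for another 60, comparing treated mice with vehicle controls.

## What poor reflow means

Collagen activates platelets, so a likely explanation is thrombosis that outlasts withdrawal. However, a thicker or rougher tip could instead worsen ischemia or vessel injury, limiting reflow through inflammation and swelling.

Coating creates a deficit either way, but better reflow alone does not establish an antithrombotic effect. That claim also needs direct evidence that controls develop cerebral thrombi and that treatment reduces them.

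## Where coating is known to work

The effect is established in young male C57BL/6 mice under isoflurane, during the first hour after a 60-minute occlusion. The deficit is at least partly preventable, since inhibiting the neutrophil protease cathepsin G beforehand improves reflow. Do not assume that conventional antiplatelet drugs or dosing after stroke onset will do the same.

## Checking reflow in other setups

If your animals, filament or timing differ, run a few vehicle-treated animals through your usual procedure. Confirm occlusion, then record for 60 minutes after withdrawal. If flow returns near baseline, pilot coated against bare filaments, and adopt coating if it gives a reproducible deficit with acceptable survival. If flow stays consistently low, keep your filament after ruling out a still-tied common carotid, vessel perforation and probe movement. This check detects a deficit without showing its cause or whether drugs can reduce it.

## Choosing the filament

Use a standard filament for permanent occlusion or when you need prompt, nearly complete reperfusion. When you are testing for improved reflow and bare nylon leaves little to improve, coat it with collagen.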